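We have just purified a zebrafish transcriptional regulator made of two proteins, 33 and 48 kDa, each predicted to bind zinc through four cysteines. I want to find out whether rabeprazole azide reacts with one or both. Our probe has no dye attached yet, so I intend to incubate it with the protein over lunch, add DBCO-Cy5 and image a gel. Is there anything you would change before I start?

Yes: put N-ethylmaleimide (NEM) in at the same moment as the azide, and incubate for only 10 minutes. Over lunch, free thiols could shuffle the disulfide-linked probe between your proteins, making one target look like two. Adding a blocker at the end would come too late. NEM intercepts those thiols, while zinc-coordinated cysteines mostly stay unalkylated and can still trap the probe.

Prepare the regulator at 0.2 mg/mL in pH 7.5 Tris-buffered saline lacking reducing and chelating agents. Set up room-temperature reactions with 2 µM final azide and 0, 1, 10 or 50 mM fresh NEM. When the time is up, click immediately with DBCO-Cy5 and run a non-reducing gel. Read your answer from the lowest dose that yields tight, selective labelling. This series matters because little is known about how the benefit varies between proteins, and a fragile zinc site may itself be alkylated.

Expect true signal to persist in NEM. For a lane that should be blank, substitute the non-activatable thioether probe or reduce the finished sample.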